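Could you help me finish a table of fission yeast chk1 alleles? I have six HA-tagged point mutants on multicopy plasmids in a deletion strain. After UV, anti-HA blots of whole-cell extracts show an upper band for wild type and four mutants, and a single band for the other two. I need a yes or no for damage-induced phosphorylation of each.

Only a small fraction of multicopy Chk1 shifts, and a mutation can push that fraction below detection even while wild type shifts nearby. Your four clear induced shifts are positives, but the other two mutants are unresolved.

1. Grow those two alongside wild type, S345A and empty vector, with and without 100 J/m² UV. Allow enough recovery for strong wild-type phosphorylation.
2. Lyse in cold buffer with phosphatase and protease inhibitors.
3. Rotate 10 mg of protein with enough mouse anti-HA to deplete Chk1 for one hour at 4°C, then with protein A beads for another hour.
4. Wash three times, boil in sample buffer, and split between two 8% gels.
5. Probe one blot for fission yeast phospho-S345 and the other with rabbit anti-HA.

Enter "yes" for any reproducible induced phospho-band, however faint. If there is none, enter "no detectable S345 phosphorylation" only when recovery matches wild type, wild type responds, and both negative controls lack phospho-signal. Otherwise, leave the entry open and repeat.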